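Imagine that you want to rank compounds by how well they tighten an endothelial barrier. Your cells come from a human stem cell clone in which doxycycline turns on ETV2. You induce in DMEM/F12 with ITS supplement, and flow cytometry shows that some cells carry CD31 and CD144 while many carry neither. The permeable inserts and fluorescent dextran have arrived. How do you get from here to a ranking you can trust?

The I in ITS stands for insulin, and insulin during ETV2 induction can lower purity. Unconverted patches may then leak whatever compound you add. So start with a nearly confluent sheet, seeded at 100,000–300,000 cells/cm², and feed it nothing but plain DMEM/F12 and 1 µg/mL doxycycline for three days. Cells will be lost, but typically over nine in ten survivors are endothelial. Multiply those afterward for your inserts. Experience varies between laboratories, so check the double-positive fraction with and without ITS before testing any compound.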